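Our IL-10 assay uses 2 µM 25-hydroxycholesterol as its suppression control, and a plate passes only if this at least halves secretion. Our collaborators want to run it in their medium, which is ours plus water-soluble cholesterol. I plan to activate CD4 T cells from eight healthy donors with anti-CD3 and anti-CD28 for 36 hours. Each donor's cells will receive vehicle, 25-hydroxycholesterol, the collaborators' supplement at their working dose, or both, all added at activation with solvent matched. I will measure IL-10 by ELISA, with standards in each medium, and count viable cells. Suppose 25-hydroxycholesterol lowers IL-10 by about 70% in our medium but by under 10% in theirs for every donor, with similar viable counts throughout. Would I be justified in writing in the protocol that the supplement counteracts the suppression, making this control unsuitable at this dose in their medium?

Water-soluble cholesterol is usually cholesterol carried in methyl-β-cyclodextrin, so your collaborators are probably adding two active ingredients. The cholesterol could replenish cells whose own synthesis has been shut down by 25-hydroxycholesterol. The cyclodextrin could also bind the oxysterol and hold it in the medium, so that the cells receive much less than the intended 2 µM. Your four conditions cannot distinguish these explanations.

Does the protocol need them distinguished? Your sentence attributes the effect to the supplement, which is exactly what the collaborators will use, at the dose you are testing. Whether it rescues the cells or keeps the inhibitor away from them, their control fails. A carrier comparison would help with a claim about cholesterol metabolism, but no outcome of it would change this practical advice.

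A false appearance of lost suppression would be more serious. The supplement could interfere with the ELISA, but standards prepared in each medium account for that. The 70% fall could reflect cell death, which the supplement then prevents, but viable counts are similar throughout. Solvent and timing are matched. The supplement might also shift IL-10 secretion by itself, and your supplement-only wells both reveal that and supply the proper baseline for their medium. As long as those readings are within the assay's range, as any percentage you quote requires, the comparison holds.

Donors differ widely in how much IL-10 they make, but each serves as their own comparison here. All eight show the same change, and it is nowhere near the boundary: a plate needs 50% suppression, and their medium gives under 10%. Chance is a very poor explanation for that, and otherwise sound plates would routinely be rejected. A higher oxysterol concentration might work, which your wording correctly leaves open.

On those results, I would put the statement in the protocol without further experiments. The supplement counteracts the suppression, and 2 µM 25-hydroxycholesterol is unsuitable as the control in their medium.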